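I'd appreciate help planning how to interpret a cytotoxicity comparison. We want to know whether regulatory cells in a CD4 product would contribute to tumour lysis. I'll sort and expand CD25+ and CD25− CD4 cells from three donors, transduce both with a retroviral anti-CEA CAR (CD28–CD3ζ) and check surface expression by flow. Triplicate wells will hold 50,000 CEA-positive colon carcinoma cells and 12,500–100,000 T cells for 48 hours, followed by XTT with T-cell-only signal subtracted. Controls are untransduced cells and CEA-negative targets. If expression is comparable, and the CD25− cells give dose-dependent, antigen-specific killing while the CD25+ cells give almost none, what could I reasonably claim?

Your XTT reagent is reduced by T cells as well as tumour cells. CAR-stimulated T cells can be more active than those in the T-cell-only wells, so subtraction may leave extra signal that hides killing. To explain your negative result, though, that excess would have to replace nearly all the lost tumour signal across an eightfold dose range. This is unlikely, particularly as regulatory cells usually proliferate less than the conventional cells in which you can see killing. A look at the monolayers would confirm it.

The CD25 sort also captures activated conventional cells, which can take over during expansion. That would tend to add killing, so it does not explain its absence, but you need FOXP3 and CD127 staining of the expanded cells to call them regulatory.

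Finally, washing into assay medium removes the expansion IL-2, which regulatory cells barely make for themselves. They would have to fail early to conceal strong cytotoxicity, and freshly expanded cells should remain functional long enough to engage targets. Some late decline is more plausible, and endpoint viability would show its extent.

You could reasonably claim that, in these three donors, CD25+-derived CAR T cells show little or no direct cytotoxicity over 48 hours at ratios of 0.25:1 to 2:1, whereas CD25− cells with comparable CAR expression kill antigen-specifically. With their phenotype confirmed, regulatory cells are unlikely to contribute appreciably to lysis by your product. Whether they suppress the other cells' killing is a separate question requiring a mixing experiment.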